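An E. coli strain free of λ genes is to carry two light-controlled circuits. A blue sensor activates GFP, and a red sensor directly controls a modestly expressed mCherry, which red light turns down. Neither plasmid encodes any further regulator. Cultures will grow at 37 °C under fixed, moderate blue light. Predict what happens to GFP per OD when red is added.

Model answer: Two circuits share a cell, which raises the question of whether an unmeasured intermediate changes with the light. Such an intermediate can affect a circuit it was never meant to control. A λ cI inverter, for instance, can lower its neighbour's expression when cI is high and its own output is off.

That requires a source of cI. Here the red sensor acts directly, and neither host nor plasmids encode the repressor, so red light has no such suppression to relieve. The modest mCherry load should matter little.

The ordinary prediction stands: mCherry falls and GFP stays about the same. Compare background-corrected fluorescence per OD in replicate cultures as usual.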